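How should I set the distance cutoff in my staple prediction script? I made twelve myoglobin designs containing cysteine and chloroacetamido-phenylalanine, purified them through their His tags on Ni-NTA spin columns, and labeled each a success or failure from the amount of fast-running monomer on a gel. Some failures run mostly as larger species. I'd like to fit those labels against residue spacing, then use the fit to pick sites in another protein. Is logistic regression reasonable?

Each lane records a competition between closure within a chain and reaction between chains, and sample preparation can influence the outcome. His-tagged, nickel-purified protein bearing your electrophile can form oligomers despite excellent spacing. Your regression could thus learn to reject useful distances.

Fix the labels before fitting. Remake all twelve with TAA preceding the tag, as proteolytic removal might happen after chains have joined. Bind the lysates to SP Sepharose in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, and elute with a gradient to 500 mM NaCl. Watch for truncation products. Concentrate the full-length protein and give it a night near pH 8.5 so that slow staples can close.

Now calculate stapled monomer divided by all monomeric and oligomeric forms, verifying the product by its 36 Da decrease. Plot that fraction against distance. Logistic regression on revised labels is possible, but twelve designs support only a tentative cutoff.

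Nobody has established whether tag, resin or buffer is responsible, or how general this is. Try one design both ways in your next protein.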